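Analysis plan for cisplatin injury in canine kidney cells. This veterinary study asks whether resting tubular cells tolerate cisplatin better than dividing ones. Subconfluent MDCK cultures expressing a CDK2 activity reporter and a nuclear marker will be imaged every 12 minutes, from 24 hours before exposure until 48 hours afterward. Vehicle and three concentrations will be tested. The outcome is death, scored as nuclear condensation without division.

The primary analysis will classify lineages from their complete CDK2 traces. Grouping by state at exposure would count cells that cisplatin drives into quiescence as dividing, and their survival could conceal protection.

1. Lineages will be designated already quiescent if low at exposure, converting if they subsequently lose activity or yield low daughters, and persistent if they remain active. Thresholds and rules for discordant sisters will be fixed using vehicle traces. Drops immediately preceding death will not count.

2. Class shares and Kaplan–Meier curves will be reported per concentration, alongside the comparison by starting state. A lineage ends when its last member dies.

3. Sensitivity analyses will halve cell weights at division and, because conversion requires surviving long enough, compare only later survival among cells classified at a fixed time after most conversions.

4. A p21 knockout, once confirmed to lack quiescence, will be compared with parental cells under cisplatin and vehicle. Excess drug-induced death would support causation without proving it.

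Evidence for this approach comes from one epithelial line, so conversion will be measured here. If it is rare, two groups will suffice.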